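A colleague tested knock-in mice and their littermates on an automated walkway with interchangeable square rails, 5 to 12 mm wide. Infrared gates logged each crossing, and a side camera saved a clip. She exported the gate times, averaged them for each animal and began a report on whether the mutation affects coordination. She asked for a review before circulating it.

A report based on the gates alone could call impaired mice normal. An animal hauling itself along on its belly can sometimes reach the far sensor as soon as one that walks.

Have someone unaware of genotype label every clip under rules written in advance: walk (belly clear, paws on top), crawl (belly dragging or sides clasped) or fail (fall, jump or rescue). For each mouse and rail, divide walks by all attempts, failures included. Compare how many mice per genotype walked most trials using Fisher's exact test, with a threshold of 0.05 divided by the number of rails. Examine every width, since a difference may emerge only on the middle rails or only on the thinnest.

Then report times and hindlimb slips by style. If the knock-ins crawl more, check weight and wire hanging, and seek confirmation in a separate gait task.

Evidence that crawling conceals deficits comes from one line, and labs report mixed findings. Compare crawled and walked gate times on the same rail to see whether it applies here.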